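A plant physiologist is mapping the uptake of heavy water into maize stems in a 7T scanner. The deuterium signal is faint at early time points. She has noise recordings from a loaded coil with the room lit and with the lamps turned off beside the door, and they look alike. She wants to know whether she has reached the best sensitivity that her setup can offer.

Question 1. Do her recordings show that the lighting adds no noise?

They do not. The switch may leave drivers and power supplies running, so interference near 46 MHz could be present in both. She needs a reference recorded with the lighting disconnected at its circuit breaker.

Question 2. How should she obtain and use that reference?

Facilities should identify the breaker, perhaps in the technical room, authorise its use and verify that safety systems stay available. With the coil loaded, RF door closed and transmitter off, she cycles several times through lit, switched off and breaker off at constant gain and bandwidth. She inspects the spectra and divides each noise standard deviation by the breaker-off value to obtain R. Compensating takes R² times the averaging, so a hypothetical R of 1.4 would roughly double it.

Question 3. What should she do during uptake measurements?

She should keep the breaker off, including for calibrations and noise prescans, unless the door switch proves equally quiet. The practice rests on experience at one installation, so her own measurements must decide.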